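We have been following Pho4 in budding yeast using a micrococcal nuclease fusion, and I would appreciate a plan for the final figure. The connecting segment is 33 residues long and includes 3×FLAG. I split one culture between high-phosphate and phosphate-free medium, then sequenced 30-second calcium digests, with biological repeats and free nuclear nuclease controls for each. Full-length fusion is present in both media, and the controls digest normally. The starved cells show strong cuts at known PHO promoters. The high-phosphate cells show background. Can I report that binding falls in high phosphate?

Cleavage in these experiments requires both that the factor binds and that its attached nuclease can reach DNA. A blank track can therefore mislead when a fusion has never been seen to cut, particularly if a short linker is attached to a terminus held away from DNA. In that case you would lengthen the linker before saying anything about binding.

Your very same fusion cuts its targets in starved cells. Its reach is established, and it already has the usual long linker. The ordinary reading is appropriate, and it agrees with the known export of Pho4 from the nucleus in high phosphate. Prepare the figure without retagging.

1. Tally fragment ends at every position in each library, and multiply by genome size divided by mapped fragments.
2. Treat each medium's free-nuclease control identically and subtract it. Matching controls matter here because PHO promoter chromatin opens during starvation.
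3. Define sites from reproducible peaks in the starved, 30-second samples. Measure those same intervals in high phosphate.
4. Plot cutting at known targets against cutting in random regions for both conditions, showing each repeat. This displays the working fusion and the loss of signal together.
5. For an average profile, center 100 bp windows on strong motif matches (p < 0.001), align them by strand and average ends per base. Use the same vertical scale for both media. Pho4 binds a palindromic core as a dimer, so cuts on both flanks would be unsurprising.
6. State that binding is detected during starvation and falls to background in high phosphate. That wording allows for occupancy below your detection limit.

There is no need to extend digestion to coax peaks from the high-phosphate cells. Any late peaks with poor motifs would need separate validation, and your early samples already answer the question.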